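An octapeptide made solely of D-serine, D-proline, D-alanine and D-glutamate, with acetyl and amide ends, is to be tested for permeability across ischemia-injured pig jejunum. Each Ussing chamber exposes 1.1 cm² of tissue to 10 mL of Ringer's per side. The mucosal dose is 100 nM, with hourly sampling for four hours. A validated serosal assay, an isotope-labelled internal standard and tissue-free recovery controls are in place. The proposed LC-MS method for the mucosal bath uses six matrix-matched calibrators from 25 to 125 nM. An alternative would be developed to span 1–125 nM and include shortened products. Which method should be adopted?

Ten millilitres at 100 nM places 1 nmol of peptide in the mucosal bath. Each molecule first circulates past the reservoir walls and gas bubbles, where adsorption could remove some of a dilute dose. This peptide is small, hydrophilic and negatively charged, so substantial sticking is unlikely, and the tissue-free recovery controls already measure it.

It next meets mucus, residual pancreatic proteases, brush-border peptidases and enzymes leaking from ischemic cells. An ordinary octapeptide could be largely destroyed during four hours in that mixture, falling below 25 nM and leaving shortened products. Here, however, every residue has the D configuration, which those enzymes accommodate very poorly, and the capped ends further obstruct exopeptidases. There is no stretch of L residues to offer a cleavage site. D-amino acid oxidase acts on free amino acids, and extensive cleavage by specialised bacterial enzymes is improbable on rinsed jejunum over this interval.

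The molecule may then cross the tissue. Even with a generous apparent permeability of 10⁻⁵ cm/s, an area of 1.1 cm² over 14,400 seconds clears only about 0.16 mL, or 1.6% of the bath. Ten times that permeability would still leave roughly 85 nM. Entry into a few tenths of a millilitre of tissue water would remove only a few percent more, and an anionic peptide has little reason to accumulate in anionic mucus.

Finally, the molecule may be withdrawn in an hourly sample. Withdrawal alone leaves the concentration unchanged, and replacing small aliquots with buffer lowers it only slightly. The same protease resistance protects the peptide while the vial waits, and the matrix-matched calibrators and labelled standard address ion suppression.

Mucosal samples should therefore remain near 100 nM. Falling out of range would require a 75% loss, for which there is no plausible route, while the low concentrations that do matter belong to the validated serosal assay. Developing the alternative would spend time on concentrations and fragments that are not expected to occur.

Adopt the proposed method with six calibrators from 25 to 125 nM.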